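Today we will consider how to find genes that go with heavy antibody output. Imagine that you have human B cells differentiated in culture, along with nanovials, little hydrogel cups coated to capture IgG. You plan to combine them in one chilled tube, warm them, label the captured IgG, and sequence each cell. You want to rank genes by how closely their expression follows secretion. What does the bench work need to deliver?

Your ranking needs each cup's IgG to belong to its occupant, and chilling doesn't ensure that. With these cultures, even cups holding IgM-positive cells acquire IgG signal during cold loading, so you would pair some transcriptomes with secretion that never happened. Give the cell suspension free anti-IgG first, at 25 µg/mL, and leave it in as you load. Wash it away before warming, when it could intercept the antibody you want. You will have less background, though still some. Use the sample's IgM-positive cells as your baseline, and then rank the genes.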